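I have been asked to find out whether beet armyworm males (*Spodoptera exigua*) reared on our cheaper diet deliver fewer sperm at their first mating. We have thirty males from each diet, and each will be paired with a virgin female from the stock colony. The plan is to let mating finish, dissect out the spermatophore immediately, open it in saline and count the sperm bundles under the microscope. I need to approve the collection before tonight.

Does it matter that these spermatophores form inside a female? It would if I were listing male proteins, because her secretions could add proteins that rinsing leaves behind. I would then separate each pair at five minutes and let the male finish his spermatophore outside her. But I am counting sperm bundles, and a virgin female has none to add. Every bundle is his, and delivery during a normal mating is what we want to measure. I will dissect as planned, straight after the pair parts, before sperm leave for storage.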